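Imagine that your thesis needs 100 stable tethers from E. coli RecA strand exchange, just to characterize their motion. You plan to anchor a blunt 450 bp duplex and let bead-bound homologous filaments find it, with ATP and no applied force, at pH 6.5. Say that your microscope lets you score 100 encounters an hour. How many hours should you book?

Before you book anything, change the DNA. At this pH, a short blunt duplex gives you only about a third as many stable tethers as a target with tails, and your question doesn't require initiation within intact duplex. So shorten the outgoing strand until the anchored strand has 35–40 single-stranded nucleotides at each end, both complementary to the invading strand. Now roughly 10–20% of encounters become stable tethers. You need 500–1,000 encounters, which is five to ten hours, where blunt ends would cost about fifteen to thirty. Make the tailed target and book ten hours.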